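Standard tissue maps, even as a starting guess, apparently make the brain MRI program FAST label too much white matter and too little gray. Averaging many people's results gives a clean picture that retains some of that bias.

Cell lineage analysis has something similar. Freezing a roughly clustered family tree and refitting its dates can inflate growth, possibly because misplaced cells force divisions early. In both, an imposed assumption resurfaces as a finding.

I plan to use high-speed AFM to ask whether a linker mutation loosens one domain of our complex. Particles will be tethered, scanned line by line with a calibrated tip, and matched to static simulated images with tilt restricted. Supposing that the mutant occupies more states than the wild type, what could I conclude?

My imposed assumption, like the maps or the tree, is that a particle holds one pose throughout a frame. Whatever that misses must be absorbed by state and tilt. Motion between lines roughens the outline, and whole-image matching chases those edges, choosing wrong conformations despite my calibration and tilt limit. A mutant that merely wobbles more on its tether could look more flexible.

Before concluding anything, I'll render simulated conformations line by line with fresh pose jitter, starting at standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, and widening these to cover both samples. I'll train a classifier and denoiser, test them on held-out trajectories, and fit orientation only after assigning each state.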